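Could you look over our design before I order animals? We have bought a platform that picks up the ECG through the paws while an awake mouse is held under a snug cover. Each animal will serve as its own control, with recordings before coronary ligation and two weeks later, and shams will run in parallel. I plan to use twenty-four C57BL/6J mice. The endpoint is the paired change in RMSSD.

I would reconsider the strain. Your cover is still restraint, under which C57BL/6 mice have very little variability to lose, and pairing cannot enlarge that decline. C57BL/6 × 129 F1 hybrids begin about three times higher in RMSSD, and infarction can remove 60–80% of it.

Not every laboratory sees the same pattern, so first record a few of each background for ten minutes on your platform. If the hybrids are severalfold higher, use them, power for a more modest fall, and ligate roughly twice as many as you need complete pairs, because about half die.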